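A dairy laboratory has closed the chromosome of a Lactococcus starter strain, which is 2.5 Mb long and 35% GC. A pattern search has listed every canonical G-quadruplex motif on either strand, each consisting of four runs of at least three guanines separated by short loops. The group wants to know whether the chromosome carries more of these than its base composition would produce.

A motif requires twelve guanines, so its chance probability climbs steeply with local guanine frequency. Because that curve bends upward, G-rich stretches gain more motifs than G-poor stretches lose. A chromosome with kilobase-scale patches therefore outscores its evenly mixed version without any selection.

It follows that a fair expectation must retain the patches. Permute bases within consecutive 1-kb blocks, holding dinucleotide counts fixed, and scan 1,000 reassembled chromosomes. If k match or exceed the real count, p = (k + 1)/1,001. Claim enrichment only on this comparison, whatever chromosome-wide mixing suggests.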